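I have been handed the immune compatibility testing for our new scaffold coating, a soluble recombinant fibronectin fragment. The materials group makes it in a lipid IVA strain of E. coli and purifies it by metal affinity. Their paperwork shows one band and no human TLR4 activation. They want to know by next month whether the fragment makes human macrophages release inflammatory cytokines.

My macrophages will sense more than that TLR4 assay did. Bacterial lipoproteins could make a harmless coating look inflammatory, so I still need polymyxin B resin, which can reduce such activity even in TLR4-negative material.

I will dialyze into 150 mM NaCl with phosphate at pH 7.4, set the fragment to 1 mg/ml, and hold some back. Each milligram gets 200 µl of resin, washed twice in endotoxin-free PBS, and 8 hours of rotation at room temperature. The recipe is unproven for this fragment, so I will check recovery on a little first. Afterward I will remove the beads, sterile-filter and requantify.

Which cells should judge the cleanup? Sensitivity to synthetic lipopeptide is insufficient, since these contaminants seem to need CD14 for a strong signal. I want THP-1 NF-κB reporters carrying extra CD14, TLR4 and MD2. They get matched doses of treated and untreated fragment for 24 hours, alongside buffer, ultrapure LPS and lipopeptide.

If my working dose exceeds background, I will repeat with fresh resin. The macrophage experiment also needs an identically processed empty-vector control.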